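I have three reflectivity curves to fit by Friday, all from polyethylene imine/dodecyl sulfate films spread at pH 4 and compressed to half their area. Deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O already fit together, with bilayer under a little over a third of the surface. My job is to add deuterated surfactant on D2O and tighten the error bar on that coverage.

A tighter error bar presumes that all three films have the same coverage. In this system, the last isotopic composition can show no resolvable patches even though the other two agree. I'll therefore simulate it first with just chains, headgroups and bound polymer, then scan every contrast from zero to perhaps 60%.

Deleting only the bilayer would achieve little. Using Σφᵢρᵢ, the volume-weighted scattering length density corrected for proton exchange, a 40% deuterated bilayer lies about 0.15 × 10⁻⁶ Å⁻² from D2O, while 60% polymer lies about 2.5 × 10⁻⁶ Å⁻² away. The polymer beneath it must go too.

I'll refine one monolayer, including bound polymer, with equimolar chains and heads. Extended-layer thicknesses stay common, but both volume fractions can vary by curve and reach zero. I'll accept this over complete sharing only if the fit is clearly better.

On matched water, Q = 0.01–0.03 Å⁻¹ gives me the surfactant excess. Anything above about 4.2 μmol/m² supports patches for that composition alone. A zero elsewhere means none resolved, and calls for a repeat film.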